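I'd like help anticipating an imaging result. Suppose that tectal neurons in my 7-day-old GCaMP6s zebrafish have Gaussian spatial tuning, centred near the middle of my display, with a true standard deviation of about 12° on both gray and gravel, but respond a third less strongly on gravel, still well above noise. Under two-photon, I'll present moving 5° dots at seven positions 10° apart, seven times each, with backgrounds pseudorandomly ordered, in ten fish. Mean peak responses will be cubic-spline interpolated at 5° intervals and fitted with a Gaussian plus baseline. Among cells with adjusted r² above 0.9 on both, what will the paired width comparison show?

A false width difference would have to arise from a step that treats weak and strong responses differently, since randomised ordering would not expose that. Interpolation is one candidate, because it turns seven measurements into thirteen points without adding information. However, a cubic spline is linear in the data, so reducing responses by a third reduces the interpolated curve by a third without changing its shape. Samples 10° apart also adequately resolve a curve roughly 28° wide at half maximum. Any small distortion is shared by both backgrounds.

Peak picking is another candidate, since noise lifts the near-zero tails, proportionally more on gravel. The fitted baseline absorbs most of this, and positions extending 2.5 standard deviations to each side constrain it reasonably well. A substantial bias would require responses close to the noise, which these are not.

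Interpolation also flatters adjusted r², and the cutoff will reject more cells on their gravel fits. That favours strong responders, but pairing keeps the same cells in both conditions.

The comparison should therefore show essentially equal widths, with standard deviations near 12° on both backgrounds and a paired difference near zero. Gravel fits will have about two thirds the amplitude and slightly more scatter.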